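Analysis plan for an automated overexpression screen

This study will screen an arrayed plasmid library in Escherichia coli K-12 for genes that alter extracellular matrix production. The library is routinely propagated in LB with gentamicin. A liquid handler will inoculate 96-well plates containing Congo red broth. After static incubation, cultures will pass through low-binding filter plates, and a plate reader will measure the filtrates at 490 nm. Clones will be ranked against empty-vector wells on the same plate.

Gentamicin will be confined to the preculture plates, whose cells will be pelleted and resuspended in antibiotic-free LB before transfer. All assay wells, including controls, will lack it. Continued selection could precipitate Congo red, and precipitate caught on a filter would register as binding. Antibiotic-matched blanks cannot be trusted to cancel a loss that cells may modify.

Each clone's score will be 100 × [1 − (S − B)/C], using filtrate absorbances from its dyed well (S), its undyed well (B), and cell-free dye wells (C). Scores will be adjusted for biomass where growth differs.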